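A test undercounts whatever is sealed away from it. My reading offers two examples. Cellulose is analysed by breaking it into sugars with acid, but coarse, tightly packed powders remain partly undissolved after the usual hour, probably because acid enters slowly. Glucose reads low, and milling with longer swelling recovers more.

Kidney stones can likewise appear sterile after brief hand grinding, although bead beating yields living microbes from them. The organisms probably stay locked in the larger fragments. In both cases, the answer depends on how thoroughly the sample was opened.

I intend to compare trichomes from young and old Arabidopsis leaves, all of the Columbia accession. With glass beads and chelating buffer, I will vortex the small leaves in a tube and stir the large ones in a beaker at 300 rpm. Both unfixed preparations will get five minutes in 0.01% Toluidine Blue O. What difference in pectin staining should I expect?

The vortexed sample corresponds to the milled powder or pulverised stone, and the stirred sample to the coarse material. Vortexed trichomes mostly turn pink-purple in five minutes, probably because injuries admit dye, while stirred ones mostly stay faint. The old leaves should therefore look poorer in pectin even if age changes nothing.

I need not smash anything to fix this, because stirred trichomes also stain given an hour. I will stir both ages at the same speed for the same duration, then incubate 20 µL of each with 20 µL of 0.02% dye for 60 minutes in darkness. A pilot at 5, 30, 60 and 120 minutes should show whether both stained fractions have stopped rising by then.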